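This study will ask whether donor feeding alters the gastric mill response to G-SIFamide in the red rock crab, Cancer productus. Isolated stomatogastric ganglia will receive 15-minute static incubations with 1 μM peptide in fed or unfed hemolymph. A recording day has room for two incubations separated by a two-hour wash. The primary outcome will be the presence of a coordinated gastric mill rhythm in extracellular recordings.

A pilot will determine whether the analysis can be paired. In Cancer borealis, one such incubation largely prevents the peptide from eliciting the rhythm again after washing. Whether C. productus shares this effect is unknown. If it does, a crossover would mix exposure history with feeding state.

Pilot ganglia will receive the strongest planned treatment in the static well, the two-hour wash, and the same treatment again. Time-matched ganglia will first receive only the control, 1 μM peptide in saline, followed by the identical wash and challenge.

We will score the primary outcome itself, checking whether the C. borealis signature applies: long inferior cardiac bursts with pyloric interruptions and coordinated gastric neuron activity. Pyloric acceleration will not count as recovery, because it survives suppression in that species.

A decline confined to strongly pretreated ganglia will indicate carryover. A decline in both groups will suggest rundown or suppression by the control.

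If the response repeats, we will analyze a counterbalanced crossover. Otherwise, we will randomize each ganglion to one strong exposure and compare proportions between groups.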